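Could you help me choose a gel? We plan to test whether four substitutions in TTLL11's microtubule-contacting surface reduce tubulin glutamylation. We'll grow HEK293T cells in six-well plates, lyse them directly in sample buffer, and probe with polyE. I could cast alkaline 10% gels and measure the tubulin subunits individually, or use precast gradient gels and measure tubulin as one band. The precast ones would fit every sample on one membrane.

Think about what "one band" means in a crude mixture when your probe recognises a whole class of molecules. Any member of that class with similar mobility adds to the reading, and you overestimate the one you had in mind. Researchers testing fungi for the plant hormone auxin can find a spot level with their standard that is really another metabolite. They need further evidence, such as its colour after staining.

For you, the class is glutamylated proteins, and there is a known impostor. TTLL11 in HEK293T cells modifies something, still unidentified, between α- and β-tubulin. Binding mutants go on modifying it while their activity on tubulin falls. A merged band could therefore persuade you that an important contact is dispensable.

I'd cast the gels. Use 10% acrylamide at 74:1, 375 mM Tris at pH 9, and 0.1% SDS of a grade that splits the tubulins. Separation alone isn't enough, because the middle band is easily taken for β. Stain both subunits with their own antibodies on the same membrane, and quantify only the polyE that coincides with β, relative to total tubulin. Put wild type, empty vector and I594W on each gel. If that binding-defective control resembles wild type, recheck that your β box excludes the middle band.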